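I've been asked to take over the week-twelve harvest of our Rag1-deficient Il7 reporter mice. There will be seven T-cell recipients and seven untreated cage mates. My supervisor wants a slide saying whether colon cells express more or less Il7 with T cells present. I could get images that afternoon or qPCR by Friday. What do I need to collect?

I need both, from each mouse, plus sections. With T cells, the wall gets thinner and the gut dimmer, yet Il7 over β-actin goes up somewhat. Picking one assay could pick my answer for me, and neither an organ total nor a transcript ratio tells me what each cell does. Reports from different labs conflict, so I'll check this within our harvest, adding two validated references. I can't assume a rise means induction, as cell proportions or β-actin might account for it. My slide will show light, relative mRNA and epithelial size individually, without claiming per-cell change.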